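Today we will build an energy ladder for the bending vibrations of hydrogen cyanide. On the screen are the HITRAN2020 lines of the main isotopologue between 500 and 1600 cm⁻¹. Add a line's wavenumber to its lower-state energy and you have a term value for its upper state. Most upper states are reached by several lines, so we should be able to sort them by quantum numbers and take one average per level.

Notice that our upper J comes from a single letter, P, Q or R. In this release, that letter is often wrong for this isotopologue, even when everything numerical is right. Our averages would mix different levels, and even medians can fail. So fetch the parent list named by the reference codes. Recognise each line there by its lower-state assignment, wavenumber and intensity alone. Where the upper labels conflict, ask which trusted level reproduces your term value, and correct the branch and parity. Then average. For other datasets, count the conflicts before assuming trouble.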